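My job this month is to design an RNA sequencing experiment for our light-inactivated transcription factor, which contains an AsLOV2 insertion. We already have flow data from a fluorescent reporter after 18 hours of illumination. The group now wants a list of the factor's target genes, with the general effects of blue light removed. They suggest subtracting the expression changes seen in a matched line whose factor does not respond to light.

The gene list depends on that matched line really being unresponsive. If I build it with the usual C450V, it could still switch about twentyfold overnight when the parent switches more than a hundredfold. On a log scale, subtracting that response would remove over half of a true effect, and real targets could be dismissed as light stress. I532E/A536E can retain a similar response, so it offers no escape.

1. I will build the line with Q513L, in full-length phototropin numbering. Cysteine-free domains may still signal through flavin photoreduction, whereas this substitution disrupts the glutamine that passes the change to the Jα helix. That explanation is plausible but unproven.
2. Before sequencing, I will grow the mutant, the parent and a line expressing the factor without AsLOV2 in light and darkness, using the same 18 hours and lamp intensity. A DNA-binding assay will not substitute, because small affinity changes can accompany huge expression changes.
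3. I will keep a detection range that covers the parent's whole response, measure plain cells for autofluorescence, and compute (dark − background)/(light − background).
4. I will require both a ratio near one and reporter output comparable to the unlit parent. An inactive factor would pass the first test alone.
5. If the mutant responds and the insert-free factor does not, I will treat that as probable residual switching and withhold the mutant from the subtraction.
6. Once the control passes, I will sequence replicate lit and unlit cultures. For each gene, I will estimate the parent's log2(dark/light) minus the control's log2(dark/light), using a line-by-light interaction term. This yields candidate targets, both direct and indirect.

Q513L is not known to lock every fusion, and findings from different labs disagree. That is why I am putting our own reporter check ahead of any spending on libraries.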